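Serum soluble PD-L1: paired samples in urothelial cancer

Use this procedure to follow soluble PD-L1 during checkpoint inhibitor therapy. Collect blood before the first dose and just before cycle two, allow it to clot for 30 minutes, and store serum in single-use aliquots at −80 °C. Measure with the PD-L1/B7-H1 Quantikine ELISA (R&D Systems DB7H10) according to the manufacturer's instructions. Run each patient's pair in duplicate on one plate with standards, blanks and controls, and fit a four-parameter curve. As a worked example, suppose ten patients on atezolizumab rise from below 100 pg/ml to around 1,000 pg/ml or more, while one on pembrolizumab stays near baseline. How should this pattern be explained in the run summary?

Atezolizumab binds soluble PD-L1, and the complex clears much more slowly than the free protein, so it accumulates. Pembrolizumab binds PD-1 and has no such effect. Could atezolizumab itself generate the colour? It would have to bridge the capture and detection antibodies, yet it is a humanised IgG with no resemblance to PD-L1, and baseline sera read low despite containing roughly 10 mg/ml of IgG. Any competition with the kit antibodies would lower the reading.

Report the pattern as an expected on-target rise in circulating PD-L1, largely drug-bound, during atezolizumab treatment. It reflects drug exposure and slowed clearance, and does not by itself indicate tumour response or progression.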